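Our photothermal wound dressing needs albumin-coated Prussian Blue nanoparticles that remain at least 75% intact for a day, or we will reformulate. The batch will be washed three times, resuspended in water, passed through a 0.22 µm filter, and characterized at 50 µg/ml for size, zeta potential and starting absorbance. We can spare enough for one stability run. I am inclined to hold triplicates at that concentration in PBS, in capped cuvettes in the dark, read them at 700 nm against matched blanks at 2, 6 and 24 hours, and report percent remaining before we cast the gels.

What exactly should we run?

My concern is the PBS, which does more here than hold the pH. Hydroxide attacks the Prussian Blue lattice at pH 7.4, and phosphate can help it along by capturing the released ferric iron. An albumin coat is unlikely to exclude ions that small. You could therefore lose more than a quarter of the colour partly because PBS carries roughly ten times the phosphate of wound fluid, and reformulate a usable batch.

Water or plain saline would risk the opposite mistake, since both tend to be slightly acidic and would flatter the particles. Exudate is usually neutral to alkaline, has iron binders of its own, and is warm, whereas you give no temperature. I can't say whether it would prove harsher or gentler than PBS on the bench, which makes either PBS result hard to act on.

The rest worries me less. Filter losses precede the starting measurement, three washes should remove most free albumin and precursors, and caps and darkness deal with evaporation and light. Salt could make intact particles settle and mimic degradation, but the coating should limit that, and ordinary mixing before a reading would return them to the beam.

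I would spend the one run in simulated wound fluid, made from equal parts serum and saline with a final 25 mM HEPES at pH 7.4 and sterile-filtered, and hold it at 37 °C. Keep your triplicates at 50 µg/ml, capped and dark, with matched blanks, and express the 2, 6 and 24 hour readings at 700 nm against each cuvette's absorbance immediately after mixing. Cast the gels if all three retain at least 75% at 24 hours, and reformulate if they fall clearly short.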